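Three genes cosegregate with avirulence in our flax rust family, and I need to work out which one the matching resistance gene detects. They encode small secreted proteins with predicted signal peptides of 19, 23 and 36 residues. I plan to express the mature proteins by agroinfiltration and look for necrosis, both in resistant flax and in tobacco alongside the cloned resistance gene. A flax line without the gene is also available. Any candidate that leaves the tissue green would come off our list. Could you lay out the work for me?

Make a full-length version of each gene as well. In flax and tobacco, a real rust effector can lose most or all of its cell-death activity when the predicted signal peptide is removed, yet cause strong necrosis when left whole. Your plan could therefore discard the right gene. Keep the mature forms too, because in flax an effector can respond only with its signal peptide removed.

1. Obtain all three complete coding sequences, and design a full-length and a predicted mature construct for each.

2. Add deletions of 20, 26 and 32 residues for the third gene, plus one at a second predictor's boundary if that differs. Signal peptides usually run to about 15–30 residues, so 36 is unusually long. Such a cut might remove needed residues or leave a protein that accumulates poorly, and full length helps in either case.

3. Give every truncation an in-frame start codon and retain the stop codon. Put all inserts in one 35S vector, so that vector differences cannot confuse the comparison.

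4. Suspend the Agrobacterium cultures at OD600 1.0 in 10 mM MgCl2, 10 mM MES pH 5.6 and 200 μM acetosyringone.

5. Infiltrate every construct into both flax lines and score after 8–10 days.

6. For tobacco, mix effector and resistance-gene cultures 1:1, include patches without the resistance gene, and score after 5 days.

7. If a truncation is inactive while another form of that protein works, infiltrate it beside the nearest active construct. A difference that persists implicates the truncation, so continue with the active form.

Order the six paired constructs and the three or four extra deletions together. Advance any gene for which at least one form gives necrosis that depends on the resistance gene, even if its predicted mature form leaves the leaf green.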